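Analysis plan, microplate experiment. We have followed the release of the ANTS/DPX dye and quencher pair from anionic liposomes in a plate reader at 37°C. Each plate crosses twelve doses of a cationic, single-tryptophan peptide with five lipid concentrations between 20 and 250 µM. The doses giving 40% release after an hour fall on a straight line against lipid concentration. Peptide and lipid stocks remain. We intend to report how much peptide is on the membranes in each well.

Free peptide will be measured from tryptophan spectra across the concentrations used on the plates. The straight line cannot supply it reliably, because release may reflect insertion and defect formation as well as binding, whichever instrument records it. A coefficient taken from that line can be severalfold above the fluorescence value. Evidence for this is limited, so we will compare the two ourselves.

1. We will prepare dye-free mixtures matching the wells in buffer, temperature and incubation time.
2. We will excite stirred samples at 280 nm, collect full emission spectra and subtract liposome blanks.
3. A known concentration of peptide in buffer will define the free log-normal band.
4. Each mixture will be fitted with that band, fixed in position and width, plus a freely adjustable bound band.
5. Free peptide F will equal the reference concentration times the sample-to-reference ratio of free-band amplitudes.

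With total peptide P and lipid L, we will report bound peptide per lipid as x = (P − F)/L. Unmeasured wells will be interpolated, since partitioning can rise and fall along either plate axis.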